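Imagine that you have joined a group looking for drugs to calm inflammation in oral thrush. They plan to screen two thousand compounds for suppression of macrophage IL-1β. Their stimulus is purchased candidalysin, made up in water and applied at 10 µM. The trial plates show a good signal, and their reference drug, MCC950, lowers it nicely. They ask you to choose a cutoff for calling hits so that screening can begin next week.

Remake the stimulus from dry powder in neat DMSO before you set any cutoff. Use 302 µL per net milligram for a 1 mM stock.

Why bother, when the plates look good? In water, most of this peptide can sit in microscopic lumps. Little is dissolved, so you may need about ten times as much. Meanwhile, macrophages eat the lumps, and that can switch on NLRP3. Your screen could end up selecting drugs against a particle response, with the reference drug reassuring you throughout.

So titrate the new stock on primed cells for three hours, following both IL-1β and LDH. Choose a point where cytokine is still climbing, expecting around 1 µM or lower, and match DMSO at 1% throughout. Check at 200× that microparticles are gone. Now give 2 µM MCC950 an hour ahead, with nigericin as a control. If it blocks only the lumpy preparation, you need another reference drug.

Not every laboratory sees this, so compare both preparations yourselves. Then set your cutoff using controls from the validated assay.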